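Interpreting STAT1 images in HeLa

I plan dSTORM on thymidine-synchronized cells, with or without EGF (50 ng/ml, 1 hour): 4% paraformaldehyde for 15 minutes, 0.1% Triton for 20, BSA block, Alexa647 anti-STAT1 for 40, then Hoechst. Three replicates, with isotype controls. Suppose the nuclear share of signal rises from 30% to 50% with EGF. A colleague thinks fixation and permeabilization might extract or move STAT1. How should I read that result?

Your colleague's concern would matter most if detergent reached unfixed cells, because soluble STAT1 would then wash out. Fifteen minutes in 4% paraformaldehyde before mild Triton should retain most of it. Some loss could bias the absolute shares, but both groups receive the same processing. To turn 30% into 50% through cytoplasmic extraction alone, EGF-treated cells would have to lose nearly 60% of the cytoplasmic signal that controls retain, with no extra nuclear loss. That is unlikely after crosslinking, and it would show as a fall of about 40% in total signal per cell. Movement during fixation is similarly unlikely to create so large a treatment-specific shift.

Repeated dye blinking inflates localization counts, but it largely cancels in a nuclear fraction if you keep the imaging depth, buffer and acquisition settings matched.

I would read the result as EGF-induced nuclear accumulation of STAT1, consistent with its known activation downstream of the EGF receptor. Provided isotype signal is low, report a rise of 20 percentage points, or about 1.7-fold, in the nuclear share of detected STAT1 at one hour. Those shares describe the imaged plane of fixed cells and need not equal whole-cell percentages in life.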